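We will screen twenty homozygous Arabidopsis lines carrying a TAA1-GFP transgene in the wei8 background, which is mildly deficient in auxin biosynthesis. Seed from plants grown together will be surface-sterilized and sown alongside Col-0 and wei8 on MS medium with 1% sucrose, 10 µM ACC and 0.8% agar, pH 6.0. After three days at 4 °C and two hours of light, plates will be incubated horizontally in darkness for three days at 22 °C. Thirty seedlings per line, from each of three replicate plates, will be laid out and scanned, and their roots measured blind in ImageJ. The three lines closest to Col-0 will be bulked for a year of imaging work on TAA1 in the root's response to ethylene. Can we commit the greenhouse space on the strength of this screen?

I need to know whether a root that resembles Col-0 here really reports working TAA1. A seedling germinating in darkness on ACC converts it to ethylene, which raises auxin production in the root tip and restricts elongation. Col-0 roots should therefore be short, wei8 roots longer, and rescued roots short again. The mildness of the auxin deficiency does not worry me, because this treatment is precisely what exposes it. Nor should 10 µM ACC erase the difference, since extra ethylene cannot fully replace a missing downstream enzyme.

On a horizontal plate the roots may enter the agar or curl, but they are laid out before scanning, and this is an ordinary format for the triple response. Ethylene gas can pass between neighbors, but every seedling already has abundant precursor. Sucrose and pH are the same for all genotypes. Late germination could mimic rescue, although seed grown together, stratified and given a light pulse should keep that small. With replicate plates, blind measurement and both controls, I doubt noise will promote a line that has not been rescued, even if the exact order of the best lines is partly chance.

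What the root cannot tell me is why it is short. An insertion that impairs growth, or excess auxin from the transgene, could give a Col-0 length on ACC without a normal response to it. I have no evidence of either, and rescue is much the likeliest explanation, but it is cheap to exclude. A root may also need less enzyme for rescue than a microscope needs for a useful signal, and a year of imaging depends on that signal.

I am fairly confident that the screen will pick properly complemented lines, so I would run it as designed and commit the space. Before sowing the three finalists for bulking, I would grow them beside Col-0 with and without ACC to confirm normal untreated length, and look at those same roots for usable GFP in the tip, substituting the next line for any that fails.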